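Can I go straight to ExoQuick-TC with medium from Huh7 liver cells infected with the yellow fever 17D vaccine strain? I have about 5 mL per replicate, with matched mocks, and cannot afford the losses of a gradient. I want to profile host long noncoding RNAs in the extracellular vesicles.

You would collect virions too, wasting reads. They are more heat-labile than vesicles, so combine heating with digestion. Heat by itself leaves some viral RNA.

Clarify every sample, mocks included (5,000 × g, 1 hour, 4°C). Add 1 U/mL RNase A without detergent, then incubate for an hour at 56°C. Spin again (3,000 × g, 15 minutes, 4°C), precipitate the supernatant, and dissolve the drained pellet in strong denaturant.

Yellow fever is an extrapolation from West Nile, so first confirm vesicle survival and clearance by both RT-PCR and plaque assay, keeping your usual containment.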